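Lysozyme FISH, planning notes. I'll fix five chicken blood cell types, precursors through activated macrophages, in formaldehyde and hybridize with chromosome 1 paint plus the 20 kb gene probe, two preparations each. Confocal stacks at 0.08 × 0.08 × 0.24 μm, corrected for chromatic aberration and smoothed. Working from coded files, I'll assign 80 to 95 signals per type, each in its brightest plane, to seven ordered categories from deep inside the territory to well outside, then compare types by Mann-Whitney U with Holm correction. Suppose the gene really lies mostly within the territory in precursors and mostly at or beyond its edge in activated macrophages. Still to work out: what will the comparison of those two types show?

Your comparison depends on whether processing could move the gene, or the apparent territory edge, differently in the two cell types. Formaldehyde can shrink nuclei slightly, while permeabilization, any acid treatment and hot formamide extract protein and loosen fine chromatin structure. In crosslinked cells kept wet, however, territory-scale arrangement is largely preserved. Local shifts of roughly 0.1 to 0.2 μm could move signals into neighbouring categories, but are unlikely to erase an interior-to-edge difference in a territory micrometres across.

The boundary also depends on labelling. Competitor DNA suppresses repeats along with background, paint shows sparse outer loops poorly, and smoothing softens the edge. Thus “outside” means outside the visibly painted body of chromosome 1. These effects apply to both types, and hiding your shift would require substantially and selectively enlarged macrophage outlines. A consistent threshold rule makes that unlikely, and you already correct the offset between dye channels.

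Finally, the coverslip encourages macrophages to spread, and mounting can flatten cells further. In a rounder precursor, a signal near the top of a territory can look internal in its brightest plane. That could exaggerate the contrast somewhat, while the same error in macrophages would soften it. Your 0.24 μm steps sample the axial image adequately, and this error would have to misplace a large share of signals to cancel the difference you suppose.

You should therefore see a clear, significant shift toward the outer categories in activated macrophages. As a rough illustration, with 85 signals each and a 70% chance that a macrophage signal ranks further out than a precursor signal, z is about 4.5 and p about 0.00001. That comfortably passes the strictest Holm threshold of 0.005 for ten pairwise comparisons, and the usual tie correction handles your seven categories. It will show a changed position relative to the painted territory, leaving open whether transcription causes it.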